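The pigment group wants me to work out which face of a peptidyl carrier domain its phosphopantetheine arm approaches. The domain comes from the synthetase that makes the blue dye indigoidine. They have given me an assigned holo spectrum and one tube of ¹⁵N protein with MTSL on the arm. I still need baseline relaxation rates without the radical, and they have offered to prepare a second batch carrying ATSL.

This one tube can supply both measurements. Even ATSL's small chemical difference might pin the arm in two persistent states, splitting my best peaks despite a clean mass. How often that happens is unknown. I will finish the paramagnetic measurements, add fivefold excess ascorbic acid from a 200 mM stock, and leave it for two hours at 25 °C. When peak recovery levels off, I will recheck the pH, compare with holo to exclude doubling, and measure amide proton R₂ again. Paramagnetic minus reduced gives me Γ₂.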